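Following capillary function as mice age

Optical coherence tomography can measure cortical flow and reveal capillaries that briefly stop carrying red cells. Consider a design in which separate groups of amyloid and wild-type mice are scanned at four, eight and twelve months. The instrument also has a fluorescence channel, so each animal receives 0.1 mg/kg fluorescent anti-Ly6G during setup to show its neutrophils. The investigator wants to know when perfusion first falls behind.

This schedule may make the deficit look smaller, and its onset later, than it really is. A dose of anti-Ly6G too low to deplete neutrophils can still increase flow in amyloid mice, probably by weakening the cells' grip on the endothelium. Affected mice may have roughly ten times as many blocked capillaries as wild-types, so the same injection benefits mainly the diseased group. Seeing some fluorescent cells still stuck does not exclude partial rescue.

The remedy is to change the order. At each age, acquire flow and stall scans first, and report the deficit from these. Then add antibody to identify cells, accepting that later stalls may be fewer and shorter.

The effect has limited support, from one model at this dose, and reports from other laboratories are mixed. Check it by rescanning the same regions throughout the usual imaging period in both genotypes. Include vehicle-injected mice to account for drift, and test the genotype-by-treatment interaction.

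Describe any uncalibrated scans already collected as showing the deficit after anti-Ly6G, a probable underestimate. Do not scale a correction down from higher doses, because the response need not be proportional.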